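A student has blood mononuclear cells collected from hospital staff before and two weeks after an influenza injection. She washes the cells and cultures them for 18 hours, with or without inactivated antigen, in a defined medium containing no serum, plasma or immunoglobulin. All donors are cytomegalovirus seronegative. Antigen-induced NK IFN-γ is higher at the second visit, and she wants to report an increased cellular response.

**When can culture medium complicate this comparison?**
Pooled adult serum supplies anti-influenza IgG, which keeps CD107a and CD25 similarly elevated at both visits. One then measures IFN-γ in intact and IgG-depleted serum.

**Does that apply to her cultures?**
No. Her cells are washed and her medium supplies no antibody, so there is nothing to deplete.

**How should she proceed?**
She should subtract each no-antigen control, run the ordinary paired comparison, and report the cellular increase with its confidence interval. NK vaccine findings vary between laboratories, so she should check that hers repeats with spare vials.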